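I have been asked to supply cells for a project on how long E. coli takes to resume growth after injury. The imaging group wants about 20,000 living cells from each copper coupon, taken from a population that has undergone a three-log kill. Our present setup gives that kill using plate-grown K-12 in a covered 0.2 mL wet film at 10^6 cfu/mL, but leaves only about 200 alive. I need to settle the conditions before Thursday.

Shortening the exposure would sacrifice the required kill, so I'll raise the density. Survivors = density × volume × 10^(−log reduction), so 10^8 cfu/mL should leave 20,000. Copper-binding arithmetic would warn me of self-protection, but on the metal the fraction killed seems to change little with density. I must keep the contact time and plate-grown cells, since broth-grown ones are tougher. Evidence is thin and labs disagree, so I'll first compare reductions at three densities side by side, using three independent cultures.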